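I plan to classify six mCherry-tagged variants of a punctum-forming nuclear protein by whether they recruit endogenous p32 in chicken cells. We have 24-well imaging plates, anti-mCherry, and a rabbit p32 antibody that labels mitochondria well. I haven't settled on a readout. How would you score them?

Best answer: Some of your classifications would rest on missing signal inside a compact structure, where binding sites can be inaccessible. Huntingtin aggregates can show dark centres with one antibody that a second fills in, probably reflecting site availability. Your puncta could likewise hide p32, making recruiting variants look inactive.

An antibody can detect p32 even in cytoplasmic clumps yet miss nuclear puncta, for uncertain reasons, and anti-mCherry checks only entry. Alongside each variant, include a well also expressing GFP-p32 without its first 75 or so residues, which would direct it to mitochondria. Apply the same p32 antibody, detected in far-red. Score an endogenous negative only where that control shows both GFP and antibody enriched in the puncta. Mark other negatives as undetermined.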